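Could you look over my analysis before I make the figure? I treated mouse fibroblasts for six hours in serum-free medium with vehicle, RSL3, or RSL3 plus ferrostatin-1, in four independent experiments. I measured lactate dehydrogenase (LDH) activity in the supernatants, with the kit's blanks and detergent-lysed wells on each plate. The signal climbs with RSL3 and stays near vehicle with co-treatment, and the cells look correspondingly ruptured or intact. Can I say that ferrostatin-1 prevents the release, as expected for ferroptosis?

Yes, your three groups support that reading.

A return to vehicle levels becomes ambiguous when the inhibitor also lowers what healthy cells produce. That can happen with prostaglandins, whose basal synthesis may need lipid peroxides, and their rescue has to be judged against ferrostatin-1 alone. Oxylipins can also appear to accumulate when dying cells stop removing them from the medium.

You measured LDH, however. It is an existing cytosolic protein that escapes when the membrane breaks. There is no peroxide-dependent secretion for ferrostatin-1 to turn down, and your medium provides no supply for living cells to consume. You can use the standard analysis.

1. Confirm that the readings, including those from lysed wells, lie within the assay's linear range, and subtract the kit's blank.

2. For each plate, calculate percent cytotoxicity as 100 × (sample − vehicle)/(lysed − vehicle). Keep the blank-corrected activities too, so that variation in the vehicle group remains available for testing.

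3. Average the technical wells, leaving one value per condition in each independent experiment.

4. Analyze the blank-corrected activities by ANOVA, with treatment as the factor and experiment as a block. Compare RSL3 with vehicle and co-treatment with RSL3, adjusting for the two comparisons.

5. Plot the value from every experiment and report the differences with confidence intervals. Put representative images alongside, since they give separate evidence of membrane rupture and protection.

If those comparisons bear out the pattern you describe, write that RSL3 caused LDH release and that ferrostatin-1 prevented it, consistent with ferroptotic death. You can make the figure from the data you already have.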